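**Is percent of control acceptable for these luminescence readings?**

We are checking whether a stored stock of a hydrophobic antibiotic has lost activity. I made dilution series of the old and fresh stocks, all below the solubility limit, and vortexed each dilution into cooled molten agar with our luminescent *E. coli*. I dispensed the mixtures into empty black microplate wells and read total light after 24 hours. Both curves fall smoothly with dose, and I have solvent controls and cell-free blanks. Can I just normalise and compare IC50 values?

**Top answer**

You mixed the antibiotic through the agar before it set, so cells at the wall started with the same dose as cells in the centre. Your planned analysis is fine.

Total light from agar becomes misleading when the drug has to spread outward from a colony. A poorly diffusing compound can then leave a luminous outer ring that obscures inhibition, which is why producer screens are better done with the reporter in broth. Your drug had no such distance to travel. You also have no second organism competing for nutrients, so intermediate readings can be attributed to dose.

Subtract the mean blank from every reading, and divide by the blank-corrected solvent control. Fit a sigmoid against log concentration for each stock, and check that the slopes and plateaus are similar. Then calculate:

Relative potency of the old stock = fresh IC50/old IC50.

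Give a confidence interval based on independently prepared dilution series. A ratio near one with a narrow interval supports retained activity, while a ratio clearly below one indicates loss.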